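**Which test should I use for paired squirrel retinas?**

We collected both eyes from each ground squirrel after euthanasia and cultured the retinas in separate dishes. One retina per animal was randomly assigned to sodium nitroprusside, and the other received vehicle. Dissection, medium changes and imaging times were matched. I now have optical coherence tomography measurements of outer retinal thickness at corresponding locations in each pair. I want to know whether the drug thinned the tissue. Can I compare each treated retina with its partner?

**Best answer:** Yes, you can. Comparing partners becomes risky when a damaging dose of nitroprusside is injected into a living squirrel's eye, because the opposite eye may degenerate too and narrow the gap. Your retinas were already in separate dishes when exposure began, so no route through the animal remained.

Average the locations within each retina, then subtract treated thickness from vehicle thickness for each donor. Report the mean difference with its confidence interval, and use a paired t-test if the differences are roughly normal. Your sample size is the number of donors.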